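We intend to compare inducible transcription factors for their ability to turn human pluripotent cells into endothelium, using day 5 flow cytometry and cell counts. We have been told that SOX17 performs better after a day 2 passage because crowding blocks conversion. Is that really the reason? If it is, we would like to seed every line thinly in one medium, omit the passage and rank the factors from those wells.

**Rationale.** Relief from crowding is a possible explanation, but it is not settled. Dissociation, fresh laminin or Y-27632 could be responsible, or passaging might select cells that are already converting. Thin seeding therefore cannot be assumed to replace it. Using one medium would also miss a separate large effect, as ETV2 converts about three times as well in plain DMEM/F12 as in LaSR basal.

**Design.** One batch per factor will be induced in six conditions: LaSR basal, mTeSR and DMEM/F12, each either replated on day 2 or left undisturbed. Every condition will have an uninduced control. Maintenance medium and added growth factors will be identical throughout.

**Outcomes.** On day 5 we will record cell number and separate percentages for VE-cadherin, CD34 and CD31. A higher percentage without more positive cells will be reported as improved purity.

**Decision rule.** For factors that score poorly everywhere, we will confirm expression and try other densities, longer induction and FGF2 before setting them aside. We will retain replating wherever it helps, whatever the mechanism, and compare factors at their best settings.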